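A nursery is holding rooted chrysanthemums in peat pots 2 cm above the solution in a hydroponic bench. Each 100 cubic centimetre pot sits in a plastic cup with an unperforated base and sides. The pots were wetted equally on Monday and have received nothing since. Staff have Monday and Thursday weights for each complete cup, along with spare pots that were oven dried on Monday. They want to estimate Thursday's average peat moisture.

The estimate follows from a water balance. Thursday's water equals Monday's water, plus whatever entered, minus whatever left.

Above a hydroponic solution, the input can be large even without watering. Three or more roots clinging together across a 1–2 cm gap can wick enough to keep peat above roughly 70% water by volume. That requires a continuous path to the liquid. These cups have no holes, so roots cannot grow down through them and solution cannot rise in. The input is zero, and the ordinary weight loss calculation applies.

Water leaves by evaporation and transpiration. Both reduce the weight of the complete cup, and each gram lost represents about one cubic centimetre. Provided the plant's own mass changes little over three days, that loss comes from the peat. This gives the following procedure.

1. Find the starting moisture from the spare pots. Percent water is 100 × grams lost on oven drying / pot volume in cubic centimetres.
2. Subtract each cup's Thursday weight from its Monday weight. The plastic and dry peat cancel because their masses are constant.
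3. Convert the difference to percentage points using 100 × grams lost / pot volume. For these pots, each gram is one point.
4. Subtract that figure from the starting moisture to obtain each pot's Thursday value.
5. Report the mean, standard deviation and number of pots. Some spread is expected, since leafier plants usually use more water.
6. If the plants have grown or wilted noticeably, oven dry the peat from a few pots to check the estimate.

The staff can treat the batch as one group of drying pots and use its average to decide when to water.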